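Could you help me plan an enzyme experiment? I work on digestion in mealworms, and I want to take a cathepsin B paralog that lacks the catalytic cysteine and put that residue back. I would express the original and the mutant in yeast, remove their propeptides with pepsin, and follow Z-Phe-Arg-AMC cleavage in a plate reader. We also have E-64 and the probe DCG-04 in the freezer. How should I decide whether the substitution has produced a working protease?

Base the decision on the mutant's activity relative to its inactive parent. Restored TrCB1.6, a fluke paralog, is active but unstable, and about a third of its activity survives 100 µM E-64. Resistance isn't established in other restored paralogs, but requiring complete inhibition could cost you a real rescue.

1. Process mutant and parent identically, alongside a pepsin-only mock. Use 1 U of immobilized pepsin per 3.3 µg protein at pH 4 and room temperature, and stop with 10 µM pepstatin A.

2. Pick the activation time from a time course with early samples, since restored TrCB1.6 peaks within five minutes. Let an aliquot stand and retest it. If activity fades, first try assaying immediately after activation.

3. Follow 70 nM enzyme with 25 µM Z-Phe-Arg-AMC and 2 mM DTT for 30 minutes, across a pH range around 6.

4. Measure inhibition as its own experiment. Preincubate 30 nM enzyme with 0.01 to 100 µM E-64 for 15 minutes. Hold the vehicle control just as long, so that decay doesn't count as inhibition. If E-64 abolishes activity and the parent is inactive, the conventional criterion serves you well.

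5. If some activity survives, keep E-64 present and preincubate both preparations with iodoacetamide in excess over DTT. In separate tubes, use a mix of serine, metallo and aspartic protease inhibitors that you have confirmed spares an active cathepsin B. Further inhibition by iodoacetamide alone supports a resistant cysteine enzyme. Purify a fresh batch if the mix inhibits, neither treatment inhibits, or the parent is active.

6. When the mutant cleaves substrate while parent and mock remain at background, report the mealworm enzyme as restored, even if E-64 inhibition is partial or DCG-04 gives no band.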